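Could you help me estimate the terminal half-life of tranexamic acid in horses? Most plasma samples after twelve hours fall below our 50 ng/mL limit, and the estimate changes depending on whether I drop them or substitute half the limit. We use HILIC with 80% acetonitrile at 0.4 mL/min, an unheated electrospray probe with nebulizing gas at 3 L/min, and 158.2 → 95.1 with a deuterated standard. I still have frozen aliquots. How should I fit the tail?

Try remeasuring the tail before you fit it. Dropping low values or substituting a constant can bias the slope, and your limit may be needlessly high. With your probe and eluent, high LC and nebulizing gas flows can put nearly all the drug's signal into its acetonitrile adduct at m/z 199.3, which your transition never sees.

1. Inject a standard through the column in full-scan mode under your present conditions. Record the absolute intensities of 158.2 and 199.3, then repeat with each flow reduced.
2. Try 0.1 mL/min of 75% acetonitrile with 10 mM ammonium bicarbonate, using 1.5 L/min nebulizing gas, 18 L/min drying gas and a 280 °C desolvation line. Even strong drying may leave the adduct dominant.
3. If it does, switch to 199.3 → 95.1 for quantification and 199.3 → 123.2 for confirmation. Avoid relying on the less selective loss of solvent back to 158.2.
4. Follow the deuterated standard as its adduct too, so that area ratios compensate for changes in adduct yield. Leave the source settings fixed from here on.
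5. Compare the two precursors' calibration slopes, matrix factors and results for your earlier samples. A severalfold lower limit is plausible, but the evidence comes from one instrument model. Use whichever works better in horse plasma.
6. Add calibrators down to the level your tail requires. Replicate spikes there must be within ±20% of nominal, with a CV no greater than 20%.
7. Confirm that storage stability covers your aliquots, and reassay the profiles.
8. For each horse, regress the natural logarithm of concentration on time, using at least three quantifiable points in the terminal phase. The half-life is 0.693 divided by the magnitude of the slope.

If many samples remain below the validated limit, use a model that treats them as censored observations, and report the resulting uncertainty.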